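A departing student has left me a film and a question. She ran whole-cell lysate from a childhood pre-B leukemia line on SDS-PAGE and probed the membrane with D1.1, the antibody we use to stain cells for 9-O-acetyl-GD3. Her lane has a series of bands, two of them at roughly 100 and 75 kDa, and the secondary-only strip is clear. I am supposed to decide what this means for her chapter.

My first impulse is to call this background, since the ganglioside should run off with the dye front. But D1.1 binds sugars, and glycoproteins can keep their O-acetyl sialic acids through blotting. Multiple bands are expected in these cells, and sialylated nucleolin is the leading candidate at 100 kDa.

What would convince me? I will pull down nucleolin from a fresh lysate and probe it with D1.1 and M-T6004, alongside a control immunoprecipitation. Binding to precipitated nucleolin is established only for M-T6004, so D1.1 needs its own check. The 75 kDa band can go for mass spectrometry.

Next I need three matching strips, given active 9-O-acetylesterase, inactive enzyme or buffer. If an esterase-inactive hemagglutinin-esterase Fc probe stops binding only after active enzyme, the protein is O-acetylated. I will repeat that with D1.1, whose need for the modification on these proteins is untested.

Her chapter should say that cell staining may include an unknown protein contribution. Any statement about the ganglioside itself needs a thin-layer immuno-overlay of lipids kept away from alkali.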